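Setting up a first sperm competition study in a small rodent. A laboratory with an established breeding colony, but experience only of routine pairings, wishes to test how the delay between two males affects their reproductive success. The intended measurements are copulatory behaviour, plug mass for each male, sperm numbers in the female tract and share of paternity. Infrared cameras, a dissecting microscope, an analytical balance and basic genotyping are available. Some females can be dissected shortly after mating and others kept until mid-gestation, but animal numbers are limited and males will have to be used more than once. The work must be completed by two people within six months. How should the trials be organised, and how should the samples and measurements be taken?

I would compare two delays, with females randomly allocated to immediate dissection for plugs and sperm, or mid-gestation dissection for paternity. Assuming a mouse-sized species, try 15 minutes and two hours after the first ejaculation.

Allow one month for piloting, three for trials and two for genotyping and analysis. Aim for 10 to 12 double matings per delay in each group, enough only for large effects, with a third more females for failures.

- Genotype adults first and form about 12 pairs of proven males with distinguishable microsatellites. Use each pair at both delays in both groups, keeping mating order fixed, randomising treatment sequence and resting males for a week.
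- Select receptive females by vaginal smear, or prime induced ovulators with a male behind mesh. Film in the dark phase on a bare floor so that dislodged plugs are visible.
- Allow one ejaculation each, recording latency, mounts, intromissions, ejaculation duration and the actual interval between ejaculations.
- Leave the first plug for the second male to dislodge. Collect fallen pieces immediately into closed tubes and weigh to 0.1 mg. Recover retained plugs at dissection, recording each piece's position and mass.
- For fused or split double plugs, record both males' plug masses as missing and report how many there were. Even a clean split need not separate the males, since in bank voles, and possibly your species, the cervical piece can contain material from both. Estimate each male's plug size from a rested single mating or, to save females, his final seminal vesicle mass, after checking that it predicts single-male plug mass.
- Dissect 30 minutes after the second ejaculation, clamping the tract to prevent leakage. Mince the uterus in 1 ml of saline, disperse for ten minutes and count both haemocytometer chambers. You will need to borrow a compound microscope.
- Collect embryos around day 12, count resorptions and genotype at six to eight informative loci.

Analyse paternity with a binomial mixed model, including male pair and litter as random effects. Sperm counts combine both males, so add a few single matings at matching times to estimate the first male's contribution.

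If pilot females refuse the later male, shorten the delay. If animals run short, prioritise the paternity group, which also provides behaviour and dislodged plugs. Have both people practise recognising ejaculation, confirmed by a plug, because all your timings depend on it.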